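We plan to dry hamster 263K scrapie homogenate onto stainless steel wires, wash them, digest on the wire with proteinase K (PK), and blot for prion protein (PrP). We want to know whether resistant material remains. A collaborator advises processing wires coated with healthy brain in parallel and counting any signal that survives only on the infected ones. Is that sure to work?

Yes for RML6 dried on 316L beads and blotted with POM1, where it distinguishes infected from uninfected carriers, albeit without formal comparison against size scoring. There, resistant PrP survives unshifted, so demanding the usual 6–8 kDa drop misreads contamination as failed digestion.

Your wires could show either pattern, and this rule accepts both. Blot identically treated wire sets and both free homogenates, with and without PK. Require strong uninfected signal that PK removes, and a shift in free 263K. If infected wires are blank, check coating and recovery. Otherwise count their surviving bands at either position.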